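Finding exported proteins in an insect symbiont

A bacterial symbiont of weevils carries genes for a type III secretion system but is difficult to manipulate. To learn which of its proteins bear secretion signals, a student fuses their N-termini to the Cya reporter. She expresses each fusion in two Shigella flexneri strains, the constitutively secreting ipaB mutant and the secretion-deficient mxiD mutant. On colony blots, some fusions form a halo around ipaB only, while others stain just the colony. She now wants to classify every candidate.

A halo forms when exported protein spreads beyond a colony and enough binds the membrane to be detected. A halo confined to ipaB therefore establishes a signal. However, an expressed, secreted fusion can leave none. Among strong candidates, most halo-negative fusions may prove secreted, although weaker lists may yield few.

Every fusion lacking an ipaB-specific halo must therefore be tested in liquid culture. Separate exponential cultures of both strains into pellet and supernatant, concentrate the supernatant about 25-fold relative to the pellet, and immunoblot for Cya. For each construct, confirm that cytosolic cAMP receptor protein stays in the pellet and that the native substrate IpaD reaches the ipaB supernatant.

Concentration can make a mere trace of an abundant fusion visible, so calculate the secreted fraction, (S/c)/(S/c + P). S and P are unsaturated supernatant and pellet intensities, and c is the supernatant-to-pellet ratio of culture volumes loaded. No cutoff is validated, so run known secreted and non-secreted fusions alongside.

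A clear share exported only by ipaB means "signal". Absence, or a trace despite heavy expression, means "no signal". Failed expression, failed controls or release by mxiD leaves the candidate unresolved.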